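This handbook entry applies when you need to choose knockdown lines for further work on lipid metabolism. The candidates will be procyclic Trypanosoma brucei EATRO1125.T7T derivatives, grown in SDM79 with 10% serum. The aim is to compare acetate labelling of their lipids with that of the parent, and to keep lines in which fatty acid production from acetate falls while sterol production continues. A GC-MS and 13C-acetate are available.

1. Rank the lines with [1-14C]acetate. By 13C GC-MS, even the parent's fatty acids look unlabelled, so a real decrease would be invisible. With 14C, its fatty acids and sterols label about equally.

2. Include the parent in every run, because rates vary considerably between experiments.

3. Incubate 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi. Hold glucose, threonine, leucine and proline at 4 mM each, since acetyl-CoA supply affects the split.

4. Extract the lipids and dry two halves, one per class. Transesterify one in methanol and sulfuric acid (40:1) at 80°C for an hour, cool, add water and extract with hexane. Dissolve the sterol half in chloroform and methanol (2:1).

5. Count bands from measured aliquots on separate thin-layer plates. Divide dpm by the medium's dpm per nmol of acetate, and correct for halving, loading, time and cell number to make lines comparable.

6. Keep lines whose fatty acid rate falls relative to the parent while their sterol rate holds. Reserve 13C for identifying their sterols.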